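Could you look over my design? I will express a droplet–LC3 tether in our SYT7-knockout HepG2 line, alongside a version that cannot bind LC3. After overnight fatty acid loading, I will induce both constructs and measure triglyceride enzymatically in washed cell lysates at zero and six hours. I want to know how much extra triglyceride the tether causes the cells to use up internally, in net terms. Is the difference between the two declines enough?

Yes, the ordinary subtraction suits this experiment. It becomes misleading in HepG2 cells with intact lysosomal exocytosis, where tethering sends triglyceride into the medium and a lysate assay makes that loss look like consumption. That induced export requires SYT7, which your line lacks. Tethering also lowers lysosomal acidity signals, and pH reporters are likely to undercount delivery, but an enzymatic assay of a lysate detects triglyceride regardless of the pH of the compartment it came from.

Seed and load both groups identically, and harvest matched wells at each time point. Wash, lyse and read triglyceride against a standard curve with a free glycerol blank. Check that cell numbers are comparable, calculate the decline for each construct, and subtract the control decline from the tether decline. Repeat with independent cultures to get an uncertainty on that difference.

Your nonbinding construct is the right baseline, because it accounts for effects of the droplet-targeting domain on storage. Run the experiment as designed, and report the difference as tether-dependent net triglyceride consumption in this knockout line.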